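A microbiologist would assume that colonies grown from a ground-up lymph node came from its immune tissue. I read today that the capsule and attached vessels hold bacteria too, so entry is overstated unless one counts by compartment in stained sections.

Photosynthetic complexes pose a similar problem. Loose pigment follows them through purification and reads as built-in pigment in a spectrum, until another gradient removes it. Both measurements credit a structure with whatever clings to its outside.

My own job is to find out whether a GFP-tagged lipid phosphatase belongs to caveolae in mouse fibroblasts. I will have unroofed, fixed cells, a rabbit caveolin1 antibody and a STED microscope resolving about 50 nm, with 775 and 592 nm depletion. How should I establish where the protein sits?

Overlap would also be an inclusive measurement, with the caveola as my node and anything within the blur as its capsule. Caveolae often adjoin clathrin-coated structures, so a phosphatase on clathrin rims could pass as caveolar. I can't spin that neighbour away like pigment, but I can stain it.

Two colours won't do. Randomizing coordinates destroys the adjacency, so false overlap can beat chance, and a uniform membrane control misses it too. Even the percentage won't decide, since a real subset partner and a clathrin protein can both mark about 20% of caveolae.

I'll add mouse anti-clathrin heavy chain with Alexa488 to the same sample, and score each caveola for phosphatase within 75 nm of its centre. I'll call it caveolar only if the signal persists away from clathrin and exceeds both chance and a parallel dynamin2 sample, my clathrin-associated reference.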